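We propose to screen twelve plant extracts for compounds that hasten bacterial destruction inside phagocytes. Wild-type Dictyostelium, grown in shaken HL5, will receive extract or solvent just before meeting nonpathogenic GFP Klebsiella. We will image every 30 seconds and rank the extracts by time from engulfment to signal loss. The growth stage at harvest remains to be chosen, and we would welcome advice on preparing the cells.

The open choice determines how well your untreated reference performs, and therefore what the screen can find. A search for enhancers needs a baseline with room to improve. Otherwise strong, weak and inactive candidates all bunch at the best measurable score.

Here the natural choice, early exponential cells at about 7 × 10⁵/mL, would have the solvent controls destroying bacteria in 3–5 minutes. Inhibitors would be visible, but the extracts you want could be discarded as inert.

Please specify deliberately slower cultures. Amoebae grown to 2–5 × 10⁶/mL can show a destruction half-life of roughly 17 minutes while still eating normally. This is an empirical effect, so calibrate it in your strain with solvent alone, at 0.7, 2, 3.5 and 5 × 10⁶/mL. Commit to the lowest density that yields a 15–20 minute median with healthy motility and feeding, and describe any hits as active in dense cultures. Split one such culture between extracts and solvent each day, and confirm that the control stays slow and uptake is similar across treatments.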